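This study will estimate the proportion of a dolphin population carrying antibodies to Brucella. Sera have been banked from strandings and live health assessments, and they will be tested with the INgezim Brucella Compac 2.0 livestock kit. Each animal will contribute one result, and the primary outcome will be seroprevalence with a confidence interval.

We will test at a final dilution of 1:20 and retain the 40% inhibition cut-off. The livestock dilutions, 1:5 and 1:10, inflate dolphin seroprevalence, probably because concentrated serum blocks the kit's antibody nonspecifically. Going to 1:40 risks overlooking infected animals.

Because 1:20 lacks independent validation, we will first run all four dilutions in duplicate on sera from culture-confirmed dolphins and dozens of brucellosis-free dolphins under human care. Of the dilutions producing no false positives, we will adopt whichever detects the most confirmed cases and report it as provisional.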